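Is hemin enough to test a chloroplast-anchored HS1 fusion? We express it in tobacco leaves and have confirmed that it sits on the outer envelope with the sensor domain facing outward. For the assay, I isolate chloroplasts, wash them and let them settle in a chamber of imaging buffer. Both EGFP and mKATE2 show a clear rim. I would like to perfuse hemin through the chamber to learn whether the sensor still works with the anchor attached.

Hemin is a sensible choice here. What matters is whether anything separates it from the sensor.

In whole leaf discs, something apparently does. Hemin supplied without surfactant can leave every compartment unresponsive, including the cytosol, most likely because the tissue takes up too little. The remedy there is to drive endogenous heme up with 5-aminolevulinic acid and down with gabaculine, reading the cytosol, plastids or mitochondria because the nucleus changes very little. Not every lab sees the same behavior, so verify it with parallel treatments if you move to intact tissue.

Your chloroplasts are isolated and the sensor faces the buffer, so hemin has no cuticle, wall or membrane to cross.

Record a baseline, perfuse increasing concentrations of fresh hemin, and run a second chamber with vehicle alone. Keep the imaging settings fixed. For each rim, divide total EGFP intensity by total mKATE2 intensity and compare it with the vehicle value. A dose-dependent decrease shows that the anchored sensor responds. It says nothing about import into the stroma, but it answers your question.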